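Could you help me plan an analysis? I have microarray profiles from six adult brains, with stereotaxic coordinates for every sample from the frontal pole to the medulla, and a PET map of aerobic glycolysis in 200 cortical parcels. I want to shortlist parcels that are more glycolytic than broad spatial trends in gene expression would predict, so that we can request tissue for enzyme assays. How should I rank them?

Cortical expression is comparatively uniform, so contrasts with deeper structures can reveal its spatial axes. Fitting cortex alone could leave broad trends in your residuals and misdirect your shortlist.

Keep cortex, subcortex, brainstem and cerebellum, normalized together. Fit partial least squares predicting standardized (|x|, y, z) from expression, with about three components. Only then select cortical samples, interpolate their scores and average by parcel. Regress glycolysis on all scores jointly and rank the positive residuals.

Evidence for this advantage is limited, so compare R² and rankings against a cortex-only fit before requesting tissue.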